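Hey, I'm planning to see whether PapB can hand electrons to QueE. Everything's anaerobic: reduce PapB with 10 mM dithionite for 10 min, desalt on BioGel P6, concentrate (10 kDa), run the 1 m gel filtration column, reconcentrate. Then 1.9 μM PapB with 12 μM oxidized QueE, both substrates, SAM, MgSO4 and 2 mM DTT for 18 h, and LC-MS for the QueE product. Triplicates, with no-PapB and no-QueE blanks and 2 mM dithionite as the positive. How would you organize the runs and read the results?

Dithionite is the first reagent to account for, because QueE regenerates SAM and a little activation can give substantial product over 18 hours. As rough estimates, 100-fold removal on P6, 1,000-fold on the long column and tenfold dilution into the assay would take 10 mM down to 10 nM, before any decomposition. The 10 kDa membranes retain protein without enriching free dithionite or sulfite. Competing with 1.9 µM reduced PapB would take at least hundreds of nanomolar, so carryover is an unlikely explanation for a strong signal.

The assay additives could also supply electrons. DTT and QueE's tetrahydropterin substrate are reductants, but both are poorly suited to reducing a low-potential radical SAM cluster, and both are present in the no-PapB blank. That blank also covers any QueE that was incompletely oxidized. MgSO4 supplies QueE's magnesium, and sulfate is redox-inert here.

The remaining effects mostly lower the signal. Resins, membranes and plastic can release oxygen or adsorb protein, while SAM slowly degrades and can consume PapB's electrons through uncoupled cleavage. These could cause a false negative, although well-equilibrated anaerobic materials should limit them. Measuring PapB after reconcentration and checking cross-linking of its peptide will show whether active enzyme survived.

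Each triplicate set should therefore use one fresh PapB preparation, with the complete reaction, both blanks and the dithionite positive run together, and the positive prepared and injected last. Using the final concentrator filtrate in the no-PapB blank tests carryover at no extra cost, and an unreduced PapB reaction is a useful addition. QueE product clearly above both blanks, matching the positive in mass and retention time, supports electron transfer from reduced PapB to QueE. Its amount reflects turnover rather than electrons transferred, and does not prove direct contact. No product, with a working positive and cross-linked peptide, means no detectable transfer under these conditions.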